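# Extracting heme to measure its reduction by yeast

When heme is extracted from hemin-treated *Candida albicans* with 40% pyridine in NaOH, the ferrous signal at 557 nm climbs over time, inflating apparent reduction. With 10% or 20% pyridine, it stays fairly constant. Extract with 10%.

The cause is unproven: concentrated pyridine may lyse cells and release interfering molecules.

## Procedure

Work in an anaerobic chamber, because even a minute in air lowers the signal. Prepare 10% and 40% pyridine in 0.2 M NaOH the same day, omitting the usual ferricyanide, and deoxygenate for 1–2 hours.

Incubate 5–10 OD600 units of washed cells with 5 µM hemin in 500 µL degassed phosphate-buffered saline (PBS) at 30 °C, then centrifuge and discard the supernatant. Expect most of the heme to pellet with the cells.

The following timing and order are workable, though not proven best. Resuspend in 600 µL of the 10% reagent for 1–2 minutes, then pellet at full speed. Mix 500 µL supernatant with 125 µL PBS and 375 µL of the 40% reagent, giving 20% pyridine. Seal 900 µL in a cuvette inside the chamber and scan through 500–600 nm four times within 15 minutes. Add 10 µL of 0.5 M dithionite in 0.5 M NaOH and rescan.

After blank and baseline correction, percent reduced equals 100 × A557 before dithionite / A557 after.

Report activity as the slope of percent reduced against incubation time over several hours. Up to about a fifth already reads as reduced at time zero, which could reflect fast cellular reduction or reduction during extraction.

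## Limits

The assay also works in *Saccharomyces cerevisiae*, but whether drift occurs there, in hyphae or in cell-wall mutants is not established. Nor is it established that 10% pyridine leaves cells intact or excludes internal heme. For total heme in a hemin stock or purified protein, the usual method remains appropriate: add an equal volume of 40% reagent, giving 20% pyridine, and read after dithionite.

## Choosing a concentration

Repeatedly scan 10%, 20% and 40% extracts of matched pellets, alongside cell-free hemin at matching final pyridine.

- If only extracts climb, use the lowest stable concentration with adequate recovery.
- If 10% climbs, try shorter contact.
- If controls climb, try fresh reagents and less pyridine.
- If signals fall, exclude oxygen.
- If nothing drifts, or you cannot check, use 10%.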